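Brightfield biofilm assays are meant to measure how much matrix-bound growth a bacterial strain produces. They do so by totalling dark objects. When viruses lyse the culture, however, matrix-deficient mutants can gather into clumps that also count, and their scores rise. An error of identification like this recurs in every replicate.

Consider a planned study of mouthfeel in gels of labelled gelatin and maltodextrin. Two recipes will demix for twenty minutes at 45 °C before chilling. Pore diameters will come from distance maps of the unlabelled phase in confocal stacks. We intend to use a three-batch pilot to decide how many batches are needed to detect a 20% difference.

The replicate calculation inherits a rule that never asks what a boundary belongs to. Under such rules, stray material gets counted as structure. Where the assay has clumps posing as biofilm, these gels may have gelatin droplets posing as walls. The pilot's diameters would then be too small and its variance misleading, and extra batches could lend significance to a false difference.

Matrix droplets trapped during coarsening shorten distance-map diameters even in a perfect segmentation, sometimes in one formulation alone. Search both pilot recipes to learn whether that applies here. In a copied mask, convert gelatin islands completely surrounded by pore in 3D into pore space, and compare with manual wall-to-wall measurements. Where droplets and walls cannot be separated, use manual values and mark them as such. Then calculate the batch number from the validated diameters.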